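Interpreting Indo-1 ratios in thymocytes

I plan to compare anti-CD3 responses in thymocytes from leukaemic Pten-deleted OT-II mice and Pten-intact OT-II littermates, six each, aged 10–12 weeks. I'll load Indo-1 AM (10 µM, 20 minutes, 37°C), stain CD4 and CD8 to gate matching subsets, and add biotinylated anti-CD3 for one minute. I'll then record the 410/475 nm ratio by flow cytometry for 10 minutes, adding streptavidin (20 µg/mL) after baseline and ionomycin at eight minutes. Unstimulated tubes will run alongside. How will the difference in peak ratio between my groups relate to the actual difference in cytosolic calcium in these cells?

Let's follow the dye from the medium to the detector. The ester enters the cell, esterases release the indicator, and some leaks or is pumped out. Leukaemic blasts may hold quite different amounts from small thymocytes, but both wavelengths scale together, so the amount cancels while we are well above autofluorescence. What would not cancel is dye left uncleaved or trapped in organelles, since it fluoresces without following cytosolic calcium. To create a substantial group difference, that fraction would have to differ by roughly tens of percentage points. After only 20 minutes of loading in lymphoid cells, that is unlikely, and we would expect it to show as displaced baselines or unequal ionomycin plateaus.

Next we follow the calcium. Streptavidin crosslinks CD3, calcium enters the cytosol, and some binds our dye. Loading at 10 µM is fairly generous, so buffering could slow and blunt the rise. However, this response is sustained by influx over tens of seconds to minutes, and its level depends mostly on the balance of entry and removal. We would expect modest blunting in both groups, and can check by comparing cells of similar dye brightness for their size.

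Finally, binding becomes a ratio. Calcium is proportional to (R − Rmin)/(Rmax − R), so the ratio flattens as calcium climbs. Typical anti-CD3 peaks of roughly several hundred nanomolar remain within Indo-1's useful range, although differences become strongly compressed above about a micromolar. Peaks clearly below the ionomycin plateau tell us we still have room.

Within matched subsets, then, we should expect the peak ratio difference to reflect a real cytosolic calcium difference in the same direction, somewhat compressed at the high end. A percentage difference in ratio is not the same percentage difference in calcium. For nanomolar values, we would add a calcium-free EGTA and ionomycin measurement and calibrate each group.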